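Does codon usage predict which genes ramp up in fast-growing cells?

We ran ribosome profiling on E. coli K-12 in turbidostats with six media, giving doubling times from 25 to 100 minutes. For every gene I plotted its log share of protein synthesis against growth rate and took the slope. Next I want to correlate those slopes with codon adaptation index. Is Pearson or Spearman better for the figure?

The source of your slopes matters more than that choice. They carry the quirks of six media and one library protocol, and many would change sign in another laboratory. That can erase or invert either correlation.

Gather all wild-type, steady-state datasets covering at least a twofold range of growth rates, aiming for dozens of conditions. Proteomics can join your footprints if synthesis is an acceptable proxy for abundance here.

Match gene identifiers and express everything as copy fractions, using length-normalized densities for footprints. Regress ln(fraction) on growth rate inside each dataset, so that offsets between instruments cannot pose as growth effects. Keep each slope k and standard error SE. For genes found in most datasets, correlate Σ(k/SE²)/Σ(1/SE²) with codon adaptation, making sure no small dataset takes over through accidentally tiny errors. Show each dataset's own correlation alongside.

Finally, redo the calculation on about 100 random subsets of conditions at each of several sizes. If the correlation is still gaining strength as you reach the full collection, your figure probably understates it.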